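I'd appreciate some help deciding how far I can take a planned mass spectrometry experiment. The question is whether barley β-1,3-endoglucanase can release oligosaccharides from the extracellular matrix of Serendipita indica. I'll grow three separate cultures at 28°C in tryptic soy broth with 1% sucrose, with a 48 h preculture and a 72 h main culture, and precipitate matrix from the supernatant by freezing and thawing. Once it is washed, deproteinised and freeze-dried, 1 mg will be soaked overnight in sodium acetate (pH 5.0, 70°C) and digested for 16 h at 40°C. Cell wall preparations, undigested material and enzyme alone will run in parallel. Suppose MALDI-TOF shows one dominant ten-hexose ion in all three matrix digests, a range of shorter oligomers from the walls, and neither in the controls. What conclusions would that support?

Because you recover the matrix from spent medium, I first considered whether the broth could supply your ion. Tryptic soy broth contains glucose and soy carbohydrates, and you are adding sucrose. To explain the result, though, a medium component would have to precipitate on freezing, survive washing and yield a ten-hexose product only when a β-1,3-endoglucanase is added. Sucrose and the small soy sugars wash away, soy is a poor source of β-1,3-glucan, and the recipe has no yeast extract to supply it. Free oligomers would also appear in your undigested control. A broth origin is therefore unlikely. The medium could influence how much matrix the fungus makes or how branched it is, but the product would still be fungal, so simply state the growth conditions.

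The other limit is what the spectrum measures. A ten-hexose ion, at about m/z 1661.5 as the sodium adduct, gives a composition but cannot distinguish linkages or isomers. Its dominance also says little about yield, because ionisation varies with size and undigested polymer goes unseen. That matters for structural or quantitative claims, but hardly affects whether release occurred.

You could conclude that the barley enzyme releases oligosaccharides from S. indica matrix in vitro, reproducibly giving a decahexose as the dominant detected product. Given the enzyme's specificity, this supports the presence of accessible β-1,3-linked glucan in the matrix. The different wall profile suggests that the two preparations differ in glucan structure or accessibility, and argues against the matrix being merely wall debris. A branched fragment that resists further cleavage is a reasonable hypothesis, which linkage analysis or NMR could test. Release during root colonisation and any biological activity would need their own experiments.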